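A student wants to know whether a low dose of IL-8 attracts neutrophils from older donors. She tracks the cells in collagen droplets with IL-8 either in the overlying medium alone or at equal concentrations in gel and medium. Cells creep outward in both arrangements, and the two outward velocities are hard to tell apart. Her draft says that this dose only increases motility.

**1. Does the similarity justify her conclusion?**

No. Equal additions do not ensure equal free concentrations. Collagen may retain IL-8, leaving a shallow outward gradient in her control. Subtracting that control could remove much of a weak but real response. This explanation is unproven, and evidence for such drift is sparse, so she should report her own control's drift separately.

**2. How should she test direction?**

She should include IL-8-free and gel-only droplets for each donor. Using one time window and frame interval, she calculates v as the mean change in distance from the center per unit time. Chemotaxis is v(medium only) − v(IL-8-free), with a confidence interval across donors. The IL-8-free value should be near zero. Gel-only droplets should give inward movement, though not necessarily of equal size, showing that direction follows IL-8.

**3. What are the equal-concentration droplets still good for?**

They measure chemokinesis, the stimulation of speed. With s defined as mean step length divided by the frame interval, she reports s(equal) − s(IL-8-free).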